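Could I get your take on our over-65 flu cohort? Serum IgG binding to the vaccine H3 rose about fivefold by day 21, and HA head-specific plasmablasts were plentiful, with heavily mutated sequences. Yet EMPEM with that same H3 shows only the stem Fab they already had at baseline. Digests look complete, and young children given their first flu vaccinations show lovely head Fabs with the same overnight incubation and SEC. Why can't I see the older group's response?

My best bet is that their head antibodies bind well as IgG but fall off as Fabs. Older adults largely recall memory cells raised against earlier H3 strains, so heavy mutation needn't mean high affinity for this one. ELISA and B cell activation benefit from avidity, whereas a Fab has to survive dilution during SEC on one arm. The children's results validate your antigen and workflow, but their antibodies were selected on contemporary H3.

I'd repeat EMPEM with older H3 trimers, which recalled Fabs may hold more tightly, such as a 1968 strain and one from the 1980s. Complex day 0 and day 21 Fab with each separately, since strains look alike in stain, and look for sites that appear or increase over that strain's own baseline. This won't necessarily recover them, so pilot a few donors and confirm new sites by competition on paired sera.

Two other explanations are worth considering:

- The response may target surfaces hidden in a closed trimer, such as the head interface, which is exposed on many ELISA coatings and head probes. Some interface antibodies also break trimers apart, so check later SEC fractions and discarded particles for Fab-bound monomers.
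- Head Fabs may be too scarce or spread across too many sites to form classes, since a fivefold rise can start low. More Fab, more particles and focused classification on the head would help.

The quickest test is BLI on a few paired day 0 and day 21 samples, comparing IgG with Fab on the vaccine and older trimers, with a child's Fab as a control. Preblock with a stem antibody to isolate the head signal. Boosted IgG binding with rapidly dissociating Fab supports weak affinity. Little boost in either form suggests hidden epitopes, while stable Fab binding to the vaccine H3 points to abundance or processing. A rise in HAI titer would also support accessible head epitopes.

For the next vaccine H3 prep, I'd incubate about 1 mg of Fab with 10 to 15 µg of HA in a small volume and split it. Run half as usual, and crosslink half before SEC, starting around 0.05% glutaraldehyde for 10 minutes in an amine-free buffer and quenching with Tris. Treat day 0 identically. You can also skip SEC and stain immediately after dilution, accepting more background.

If that fails, express five to ten plasmablast antibodies and image them individually at high Fab excess without SEC. Tighter Fab binding to the older strains than to the vaccine H3 would support the recall explanation.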